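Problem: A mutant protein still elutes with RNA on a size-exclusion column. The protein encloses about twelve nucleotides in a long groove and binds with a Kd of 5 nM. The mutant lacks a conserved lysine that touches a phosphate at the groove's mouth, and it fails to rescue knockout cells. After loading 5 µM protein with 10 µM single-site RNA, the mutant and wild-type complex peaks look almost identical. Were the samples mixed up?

The loading concentrations are at least a thousand times the Kd. With the rest of the groove still gripping the RNA, a nearly normal peak is expected and gives little reason to suspect a swap. Conservation and failed rescue do not tell you how much affinity was lost.

**Check occupancy.** For total protein P and RNA sites R, the fraction of protein bound is [S − sqrt(S² − 4PR)]/(2P), where S = P + R + Kd. Even tenfold weaker binding leaves about 99% bound at loading. Repeat the calculation for the diluted peak.

**Consider the run.** Much faster dissociation could cause trailing or loss of the complex, but one edge contact need not have that effect.

**Measure affinity.** Titrate both proteins against trace RNA in a gel shift, starting below 5 nM. Evidence on such mutants is limited and mixed, so check yours before calling its affinity normal.

**Revisit the phenotype.** If affinity changes little, test whether the exposed lysine helps bind a protein partner.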